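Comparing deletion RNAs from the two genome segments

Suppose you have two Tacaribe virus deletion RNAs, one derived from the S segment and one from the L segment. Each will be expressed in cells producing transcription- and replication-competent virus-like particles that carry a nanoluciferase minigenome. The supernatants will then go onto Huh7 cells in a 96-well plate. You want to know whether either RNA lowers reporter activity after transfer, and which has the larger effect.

Make the comparison in untransfected target cells. It is tempting to pre-transfect targets with nucleoprotein (NP) and polymerase (L), because they then give much more light. However, in Huh7 cells at the doses and times below, these helpers largely conceal interference by deletion RNAs, even though the supernatant holds less minigenome. Both RNAs could be wrongly judged inactive after transfer.

1. Set up producers in 12-well plates with the usual particle components and a limiting helper dose of 25 ng NP and 100 ng L plasmid per well. Include each deletion RNA separately, a reference with neither, and a background condition without L plasmid.
2. Prepare two sets of targets. Leave the primary set untransfected, and give the companion set 15 ng NP and 55 ng L per well.
3. At 72 hours, transfer each supernatant to both sets. Also apply the reference neat and at 1:3, 1:10 and 1:30.
4. Wash after uptake and read spare wells at once. These measure nanoluciferase carried over from the producers.
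5. Read the remaining wells 72 hours after transfer. Untransfected targets will be markedly dimmer. Accept them if the reference follows dilution and clearly exceeds both the carryover and the no-L background.
6. If they fail, first try the producer helper dose scaled to well area, roughly 2 ng NP and 8 ng L, and titrate to the least that gives a clear signal. Whether such doses also conceal interference is unknown, so retain both target sets.
7. Accept a finding of no inhibition in helper-supplied wells only if their signal follows dilution and falls with a known inhibitory deletion RNA.

A reduction in untransfected targets shows that the effect carries over, without separating poorer minigenome delivery from further interference inside the targets. Once those wells pass step 5, divide each background-corrected signal by that of the neat reference and rank the two RNAs on this ratio.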